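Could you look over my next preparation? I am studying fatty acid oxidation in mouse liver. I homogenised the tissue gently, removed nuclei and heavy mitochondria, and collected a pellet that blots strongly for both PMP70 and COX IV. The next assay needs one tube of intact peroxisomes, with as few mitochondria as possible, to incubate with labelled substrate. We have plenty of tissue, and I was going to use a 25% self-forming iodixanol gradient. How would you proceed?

Run the gradient you propose. With liver material already enriched by pelleting, peroxisomes should band denser than mitochondria and separate well.

A gradient can be a needless expense when the aim is to assign proteins to compartments. That task requires only different distributions across fractions, and finely stepped pelleting of a gentle lysate can supply them, probably because the organelles differ in size. In cultured human cells it can even distinguish this pair better than 8–18% iodixanol. Your incubation, however, needs the organelles physically apart. Any mitochondria in the tube could consume substrate, however distinctive their profile.

Resuspend the pellet gently in isotonic, detergent-free buffer, bring it to 25% iodixanol and spin under your rotor's conditions for self-forming gradients. Collect fractions along the whole tube. Iodixanol results vary between laboratories, so blot every fraction for PMP70 and COX IV before pooling, and include an endoplasmic reticulum marker. Take the dense fractions that are rich in PMP70 and poor in the other markers into your assay.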